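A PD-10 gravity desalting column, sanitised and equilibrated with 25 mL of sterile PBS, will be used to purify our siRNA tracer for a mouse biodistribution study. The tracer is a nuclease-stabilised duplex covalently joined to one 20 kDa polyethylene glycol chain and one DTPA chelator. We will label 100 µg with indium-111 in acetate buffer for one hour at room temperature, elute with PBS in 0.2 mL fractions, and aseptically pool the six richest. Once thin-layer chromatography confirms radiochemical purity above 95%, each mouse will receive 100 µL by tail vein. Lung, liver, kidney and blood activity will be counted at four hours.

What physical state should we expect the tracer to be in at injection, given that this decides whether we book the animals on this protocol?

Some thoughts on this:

The duplex weighs about 14 kDa, so with its polyethylene glycol the conjugate is roughly 34 kDa. Our 100 µg is then about 3 nmol, or 7 nmol if that mass refers to RNA alone. Pooled into 1.2 mL, it will be at most about 2.5 to 6 µM. A strongly anionic duplex attached to a well-hydrated neutral chain has little reason to associate at that dilution. There is no lipid to drive micelle formation and no polycation to condense it.

Trivalent indium could in principle bridge phosphates, but the quantity is tiny. Even 37 MBq of carrier-free indium-111 is only about 0.02 nmol, leaving DTPA in more than hundredfold excess. The chelator binds it far more tightly than the backbone does, so crosslinking is implausible. Unbound indium can form hydroxide or phosphate colloids in PBS, which would distort liver counts. Here, acetate keeps it soluble during labelling, chelation occurs before it meets phosphate, and desalting followed by the purity check leaves little unbound metal.

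The column could matter if storage preservative or sanitising solution reached the product. However, 25 mL is about three bed volumes and is the normal equilibration for a PD-10. Its crosslinked dextran is essentially neutral and held behind a frit, so it offers no obvious partner for complexing RNA. The conjugate should emerge near the void volume, ahead of small solutes.

Strand separation is similarly unlikely. Room temperature is far below the melting temperature of a typical stabilised siRNA, and the salt in PBS screens repulsion between the strands. Nuclease stabilisation and aseptic handling also leave little opportunity for degradation over this short preparation.

At injection, we should expect a clear solution of individually dissolved, PEGylated duplexes with the indium held in DTPA. We can be quite confident of that, since nothing in the preparation provides a credible route to particles, and we can book the animals on this protocol.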